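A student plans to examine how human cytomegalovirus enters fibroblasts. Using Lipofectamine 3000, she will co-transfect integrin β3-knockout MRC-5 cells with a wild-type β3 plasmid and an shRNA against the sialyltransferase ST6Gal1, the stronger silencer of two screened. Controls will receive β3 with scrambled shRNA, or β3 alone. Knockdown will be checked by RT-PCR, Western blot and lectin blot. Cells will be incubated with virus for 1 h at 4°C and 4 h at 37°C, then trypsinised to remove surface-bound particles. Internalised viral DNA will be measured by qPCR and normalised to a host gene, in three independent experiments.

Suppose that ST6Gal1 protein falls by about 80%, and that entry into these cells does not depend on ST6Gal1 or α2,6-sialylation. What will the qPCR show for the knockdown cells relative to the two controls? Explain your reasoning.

Your student's qPCR counts viral genomes that remain with the cells after trypsin, per copy of host DNA. If ST6Gal1 is irrelevant to entry, a difference could only arise if the knockdown treatment changed something else about uptake or about the particles left on the surface.

The main candidate is off-target silencing. She is using a single shRNA, and the scrambled control doesn't share its seed sequence, so it wouldn't reproduce those effects. To shift the result, though, the hairpin would have to suppress something that limits entry, strongly enough to exceed the ordinary scatter of this assay, which is roughly a few tens of percent. Seed-mediated repression is common but usually modest for any one gene, and nothing here points to an entry factor being hit. It would be a reason to request a second hairpin or a rescue if she saw a difference, but it isn't a reason to predict one.

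Co-transfection could also alter β3 expression or stress the cells. The scrambled group carries the same nucleic acid load, however, so it matches the knockdown in that respect, and host-gene normalisation corrects for cell loss. The β3-only group might differ slightly if its load isn't balanced.

Finally, surface virus that survives trypsin would count as internalised. This should be a small background shared by all groups, and a sample kept at 4°C and then trypsinised would measure it. Genome replication won't contribute, since it begins well after 4 h.

I would expect the knockdown cells to contain about the same viral DNA per host gene as both controls, with a ratio near 1 within experimental variation. The RT-PCR, Western and lectin blots should show that silencing worked while entry stays unchanged.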